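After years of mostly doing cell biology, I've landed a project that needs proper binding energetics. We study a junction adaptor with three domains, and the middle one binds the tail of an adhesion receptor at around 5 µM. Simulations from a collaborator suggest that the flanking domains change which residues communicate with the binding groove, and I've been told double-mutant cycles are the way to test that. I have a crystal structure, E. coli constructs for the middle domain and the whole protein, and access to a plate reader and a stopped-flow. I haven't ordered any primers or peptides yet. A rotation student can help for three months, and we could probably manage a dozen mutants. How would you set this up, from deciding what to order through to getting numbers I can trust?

Order the native tail and a variant that binds about fivefold more weakly, in minimal and natively extended lengths, each labeled and unlabeled, at 95% purity. Coupling belongs to the whole complex, so length may change it even when affinity holds. Pilot these with both constructs, then make the same twelve conservative mutations in each: eight predicted positions, two groove residues and two surface controls. Check folding by thermal melts.

By stopped-flow, mix 0.2 µM peptide with 2 to 30 µM protein at 10 °C for kon, and chase with unlabeled peptide for koff. If that's too fast, use plate-reader anisotropy.

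Coupling is RT times the natural log of the ratio between the peptide substitution's fold effects on Kd (wild type over mutant). Run triplicates, and distrust construct differences below about 0.4 kcal/mol.

Before crediting the flanking domains, measure hits and controls in both constructs at both lengths, reporting differences that vanish as peptide-specific. Confirm hits by competition with unlabeled peptides, because dyes can touch flanking domains and mimic communication.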